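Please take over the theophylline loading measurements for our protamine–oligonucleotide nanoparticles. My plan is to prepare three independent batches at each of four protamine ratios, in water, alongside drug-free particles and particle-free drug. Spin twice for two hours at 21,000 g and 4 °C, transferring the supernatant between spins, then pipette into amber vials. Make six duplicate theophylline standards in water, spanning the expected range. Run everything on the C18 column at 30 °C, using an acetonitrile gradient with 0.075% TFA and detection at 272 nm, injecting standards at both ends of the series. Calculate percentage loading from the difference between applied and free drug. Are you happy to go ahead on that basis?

A theophylline molecule here either travels down with a particle or stays in the water, and we count anything missing from the water as loaded. So we need to ask how else it could disappear during four cold hours. It could crystallise, although that would take roughly several milligrams per millilitre, or it could stick to a tube. The particle-free drug goes through the same spins and transfers, so either loss would show up there.

Could bound drug escape during the wait? We never wash or dilute the particles, and gathering them into a pellet leaves the surrounding free concentration essentially unchanged, so there is little new drive for release. Cooling may shift the binding equilibrium, which makes this a measurement of loading in water under the stated separation conditions. That is a reasonable basis for comparing these formulations.

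Now we follow the particles. Their size and charge will vary with protamine ratio, and the smallest could stay suspended, carrying drug that we would count as free. However, protamine–oligonucleotide complexes are considerably denser than water, and two long spins at 21,000 g should clear particles down to roughly a few tens of nanometres. The second spin also catches material disturbed during the first transfer.

At the column, leftover oligonucleotide will absorb at 272 nm, but it matters only if it elutes with theophylline, and the drug-free particles would reveal that. Protamine absorbs very little there. Theophylline itself is stable while waiting in amber vials, the aqueous standards match the sample solvent, and injections at both ends would expose drift from column fouling.

I am happy to go ahead as planned. The risk of mistaking handling losses or interference for loading looks low, and I am fairly confident that the existing controls would expose either.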